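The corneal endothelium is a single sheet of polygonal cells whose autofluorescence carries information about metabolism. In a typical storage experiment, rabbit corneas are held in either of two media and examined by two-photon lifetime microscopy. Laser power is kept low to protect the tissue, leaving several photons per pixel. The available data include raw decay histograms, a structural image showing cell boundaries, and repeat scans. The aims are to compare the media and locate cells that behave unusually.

The usual approach fits a decay to a small kernel around every pixel, but at low counts this can underestimate lifetime despite a reduced χ² near one. Pooling each cell's photons can yield longer values, possibly because it supplies the late arrivals needed to define the slow component. An increase after pooling therefore need not reflect metabolism, and both media must be assessed by the same method.

Begin by segmenting the structural image. Smooth it if necessary, but leave the decay data untouched. Align the lifetime channel using shared features and copy the outlines across. Reject incomplete cells, strip one-pixel borders, and sum each interior into a histogram h(t).

Fit a biexponential by maximum likelihood to every histogram containing at least 300 photons. Scale the amplitudes so that a₁ + a₂ = 1, and obtain τm = a₁τ₁ + a₂τ₂. Compare media with animals as the independent replicates.

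To locate unusual cells, calculate the phasor coordinates g = Σh(t)cos(ωt)/Σh(t) and s = Σh(t)sin(ωt)/Σh(t), where ω = 2πf and f is the laser repetition frequency. These generally repeat better than τm and far better than individual amplitudes or component lifetimes, which should be interpreted only as image averages.

The expectation of an offset draws on limited retinal work and on simpler samples. Results differ across laboratories, so verify it in the cornea. Analyze identical fields by kernel and by cell, and tabulate the paired differences. Randomly thin the pooled histograms to kernel counts and refit them; τm should decrease if photon shortage is the cause. Repeat with another estimator, such as Bayesian fitting, which may respond differently to low counts.

Complete the analysis by checking cell values across repeat scans. They should also survive a one-pixel displacement of the mask and lose agreement when it is turned through 90°. Where storage has destroyed the mosaic, pool over defined regions instead.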